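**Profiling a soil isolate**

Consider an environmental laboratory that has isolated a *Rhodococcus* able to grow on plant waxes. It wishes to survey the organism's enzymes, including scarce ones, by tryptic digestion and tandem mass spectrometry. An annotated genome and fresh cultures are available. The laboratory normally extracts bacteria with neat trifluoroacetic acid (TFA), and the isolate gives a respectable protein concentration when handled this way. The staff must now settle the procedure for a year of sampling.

Compare TFA with bead-beating on the isolate itself, and choose by peptide identifications. A protein assay reports total mass, which says little about how many different proteins will be identified. Loss of viability is equally uninformative. *Staphylococcus aureus* can pass both checks after TFA treatment and still yield around threefold fewer peptides, although *Bacillus*, also Gram-positive, responds well. Incomplete wall disruption is a plausible but unproven explanation, and the outcome for a new isolate cannot be assumed.

Begin by dividing one culture into six portions of about 2 OD units. Incubate three in 50 µL of TFA at 55 °C for 5 minutes, and neutralise each with 450 µL of 2 M Tris base.

Heat the remainder in 500 µL of 2% SDS at 95 °C for 10 minutes. Disrupt them with 0.1 mm silica beads in three cycles of 45 seconds at 6.5 m/s, allowing 90 seconds between cycles. Collect the supernatants after 5 minutes at 10,000 × g.

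From every extract, bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol. Three washes in 80% ethanol and one in acetonitrile precede reduction, alkylation and overnight digestion with 1:50 trypsin at 37 °C.

Analyse equal peptide loads under identical conditions. Match-between-runs must be disabled, because transferring identifications makes a weak preparation resemble a strong one. For each method, count fully cleaved peptides, assess variation among replicates and calculate:

Coverage = proteins with at least two peptides ÷ protein-coding genes

Values of roughly 35–55% are common in single runs, but the difference between the paired preparations governs the choice. Where depth is comparable, TFA is preferable for its speed and cost. Where it falls behind, adopt bead-beating. Intensifying the acid treatment is an unreliable remedy, as substantial hydrolysis occurs beyond 2 minutes at 85 °C.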